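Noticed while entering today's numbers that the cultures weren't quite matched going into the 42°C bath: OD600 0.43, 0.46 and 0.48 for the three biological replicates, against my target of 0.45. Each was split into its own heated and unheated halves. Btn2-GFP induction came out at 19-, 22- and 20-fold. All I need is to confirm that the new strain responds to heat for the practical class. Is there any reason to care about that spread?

No, that spread doesn't matter. All three cultures were in the same stage of log growth, and each was compared with its own unheated half, which accounts for small differences in starting density. Induction of 19-, 22- and 20-fold is a strong, consistent response, so the strain is ready for the practical. For the class protocol, keep today's heating and readout conditions and give a starting OD600 of about 0.4 to 0.5, so students don't lose time chasing an exact number.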